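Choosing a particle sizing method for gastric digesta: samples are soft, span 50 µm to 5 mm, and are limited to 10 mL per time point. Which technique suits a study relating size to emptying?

I would use image analysis of particles spread in a shallow dish on a flatbed scanner. It needs little sample, is gentle on soft material and covers the millimetre sizes that matter most for emptying, since the pylorus largely holds back solids above about 1 to 2 mm during the fed phase.

Sample with a spoon or a tube with an opening of at least 10 mm, because pipette tips exclude large pieces. Better still, run a separate digestion tube for each time point. If samples are sticky, as some minced protein gels are, first photograph them undiluted in their own fluid, measuring each clump as one object. A sieve retains whole clumps, so dispersed images can overpredict passage.

Stop pepsin by bringing the pH to about 7, or chill and measure immediately if neutralising would dissolve your particles. To size individual fragments, disperse 0.5 to 1 mL at a time in cold, enzyme-free gastric fluid, separate touching pieces with a soft brush, and scan at 2,400 dpi, which gives nearly five pixels across a 50 µm particle. Use transmitted light or a dark background, include a scale, and analyse in ImageJ with consistent thresholding.

Image all the coarse pieces, since a few dominate the mass, and run at least three independent digestions. Report area-weighted D10, D50 and D90, plus the proportion below 2 mm. Number-weighted results mostly describe the fines.

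Wet sieving is the better choice if you need the mass available for emptying or want to analyse the fractions chemically. With 10 mL, use only three small sieves, such as 2, 1 and 0.5 mm, rinse gently and weigh the fractions dry. Laser diffraction is useful when the fines matter, but most instruments stop at 2 to 3.5 mm and the pump can break soft particles, so use it only on material passing 1 mm.

Before the main study, try one sample split into 8 mL for sieving and 2 mL for imaging to see whether both tell the same story. Check any clump sizes against the sieve too, since chance overlap can mimic clumping. Avoid freezing samples, as it changes their structure and size.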